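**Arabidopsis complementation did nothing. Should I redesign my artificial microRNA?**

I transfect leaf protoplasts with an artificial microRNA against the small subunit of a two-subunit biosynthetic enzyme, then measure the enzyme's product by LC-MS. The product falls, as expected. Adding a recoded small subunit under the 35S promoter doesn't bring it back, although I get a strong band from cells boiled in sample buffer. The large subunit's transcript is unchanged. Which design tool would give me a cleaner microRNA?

**Top answer**

Try co-transfecting the large subunit before redesigning anything. A normal transcript level doesn't tell you whether any large subunit protein is free to bind what you added. Without a partner, the small subunit may aggregate, and boiling in sample buffer would still give you a strong band. Your microRNA could be entirely specific.

Split one protoplast preparation into a non-targeting control and four silenced samples. Give those four empty vector, recoded small subunit, large subunit, or the two together, using matching promoters and equal total DNA. Vary the small subunit dose within the combined condition and use the lowest that restores the product. Include unsilenced cells expressing the large subunit or the pair, since overexpression could raise the metabolite independently. Also repeat your blot on soluble and total fractions, with and without the large subunit.

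If only the combination lifts the product from knockdown levels back toward control, that supports an on-target effect. Silencing the large subunit should then lower it too.

This isn't established for every complex, so treat it as a test. If the pair is soluble, adequately expressed and still ineffective, an off-target effect becomes more plausible.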